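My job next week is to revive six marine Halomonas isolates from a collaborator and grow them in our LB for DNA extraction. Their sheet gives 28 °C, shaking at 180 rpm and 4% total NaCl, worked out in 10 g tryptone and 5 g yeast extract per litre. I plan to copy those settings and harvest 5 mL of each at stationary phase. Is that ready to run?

I'm borrowing a recommended concentration, and such figures can stop holding when the recipe around them changes. Halomonas moved from Marine Broth into LB often needs more salt than its listing says, so failure at matched NaCl can be mistaken for a missing nutrient.

That requires a change of base medium, though. These isolates came from the sea, but their 4% was established in tryptone and yeast extract at exactly the amounts in our LB. I'm using the figure in the medium it came from.

The plan is ready. I'll make LB with 40 g total NaCl per litre, grow the six at 28 °C, and harvest as intended.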